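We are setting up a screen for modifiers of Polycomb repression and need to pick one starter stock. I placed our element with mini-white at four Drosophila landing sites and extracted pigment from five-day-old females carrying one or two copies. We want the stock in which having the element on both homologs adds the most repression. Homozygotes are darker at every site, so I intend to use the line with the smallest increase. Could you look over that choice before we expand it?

All four of your lines contain the element, so none shows what the reporter does alone. Depending on position, mini-white may double in homozygotes or climb several times further. Your smallest increase could simply mark the site with the lowest baseline. Too little is known to predict those baselines.

First obtain the matching insert-free reporter at every site. Assay both zygosities beside your lines, using 30 to 50 heads from five-day-old females per extract.

Then rank sites by their pairing-sensitive silencing score, (element heterozygote / element homozygote) / (empty heterozygote / empty homozygote), including uncertainty from each term. A line that triples against a twelvefold baseline would score 4, beating one that doubles against a twofold baseline and scores 1.

Choose a stock scoring clearly above 1. Inspect its four pigment values and both empty/element ratios to confirm that homozygotes are repressed and readable above background.

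Before expanding it, cross it and its control into a Polycomb mutant background, including transgene homozygotes. Only the element line should darken.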